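Bare carbon nanotubes can withstand heat that burns away a polymer. Once coated with a polyamine, however, they probably burn along with it. Measuring the coating by weight loss therefore exaggerates it, even after subtracting a bare-tube blank.

Antibody tests for the blood protein ANGPTL3 also overcount. Their standards are mostly active three-chain assemblies, but they detect inactive single chains too, and these appear to dominate serum. Both references omit something that contributes in the real sample.

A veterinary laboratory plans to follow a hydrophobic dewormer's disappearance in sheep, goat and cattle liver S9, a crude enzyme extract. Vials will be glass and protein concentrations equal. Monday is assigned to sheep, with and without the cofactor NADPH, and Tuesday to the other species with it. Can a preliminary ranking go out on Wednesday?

This schedule makes one material the reference for others, so unmatched background will be read as signal. Sheep extract is the bare nanotube: any extra non-metabolic loss in goat or cattle would inflate their standing, while a smaller loss would depress it.

In microsomes, a related preparation, tamoxifen's background loss can vary inexplicably by tens of percentage points, even with glass and equal protein. Extracts may do likewise, and a borrowed control could create all their apparent turnover, ruling out even a preliminary ranking. Add cofactor-free goat and cattle vials on Tuesday, subtract within each species, and rank only differences that exceed replicate scatter.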